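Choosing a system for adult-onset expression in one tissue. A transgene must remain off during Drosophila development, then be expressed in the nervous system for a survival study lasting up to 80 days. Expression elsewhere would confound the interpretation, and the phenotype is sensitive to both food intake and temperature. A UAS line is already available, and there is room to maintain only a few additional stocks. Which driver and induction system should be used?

I'd use elav-GeneSwitch with RU486. It needs only one new stock, works at a constant 25°C, and gives you genetically identical induced and uninduced siblings.

Raise larvae without drug, let adults mate for two days, then split them between 200 µM RU486 food and matched ethanol vehicle. Add the drug once the food has cooled below about 60°C, and flip every two to three days. Use 150 to 200 flies per sex and condition, with both lines backcrossed into one background.

Pilot it first, because GeneSwitch leak depends on the UAS line, age and sex. Measure your transgene in uninduced larvae, then in heads and dissected gut and fat body from young and old adults, with and without drug. RU486 can also reduce feeding, especially on dilute diets, so compare 50, 100 and 200 µM, measure intake by dye excretion, and take the lowest effective dose. Include driver-only flies with and without drug in the survival study.

If you find expression outside neurons, try nSyb-GeneSwitch with the same checks. If developmental leak is the problem, nSyb-GAL4 with auxin-degradable GAL80 (AGES) also avoids a temperature shift, although auxin needs its own feeding controls. I'd leave GAL80ts until last, since induction at 29°C shortens lifespan and would confound your phenotype.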